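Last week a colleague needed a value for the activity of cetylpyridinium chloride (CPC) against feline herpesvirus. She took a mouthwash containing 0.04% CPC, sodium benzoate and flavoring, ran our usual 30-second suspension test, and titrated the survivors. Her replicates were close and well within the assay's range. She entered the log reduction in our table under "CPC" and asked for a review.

A mouthwash's result includes any suppression of its active by the other ingredients. Benzoate weakens CPC, potentially by orders of magnitude in surviving virus, so her entry is probably too low despite its precision. She should relabel it with the product's name, then test 0.04% CPC alone and with benzoate added back, beside the mouthwash, matching pH, soil and time. Comparing log10(control titer / treated titer) across these will give CPC's own potency and reveal any loss. Evidence for the effect is limited to one other virus, so she must measure its size herself.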